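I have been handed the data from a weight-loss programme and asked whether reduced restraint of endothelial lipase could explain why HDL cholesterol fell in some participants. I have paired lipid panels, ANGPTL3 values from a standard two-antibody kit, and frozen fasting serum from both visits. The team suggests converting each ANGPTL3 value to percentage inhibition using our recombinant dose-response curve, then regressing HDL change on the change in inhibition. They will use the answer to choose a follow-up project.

The regression depends on whether my predictor measures the inhibitor, and I doubt that it does. Our curve comes from recombinant protein, which is mostly active trimer. Serum ANGPTL3 appears to be mostly full-length monomer, which the kit also counts. I would probably overstate trimers more than twofold, and no fixed correction is safe because weight loss might shift the proportion. I need new measurements first.

1. I will divide one N-terminal monoclonal into a biotinylated capture portion and a labelled detection portion. Capture takes a monomer's only epitope, leaving oligomers to give signal.
2. I will calibrate with wild-type protein whose trimer content I have checked by mass photometry. Dividing ng/mL by 190 gives nM intact trimer.
3. I will separate pooled serum on Superdex 200 and assay the fractions for trimers, total ANGPTL3 and ANGPTL3/8. I expect an early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
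4. I will repeat this with separate wild-type and trimerisation-defective L124A spikes. Wild type should raise the trimer peak, while L124A should raise the second total peak and barely alter the trimer signal.
5. I will confirm the monomer by immunoprecipitation and blue native PAGE, since it elutes earlier than size markers predict.
6. I will test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge my antibodies, and correct for it or change clones.
7. I will measure both visits and regress HDL change on trimer change, reporting total ANGPTL3, ANGPTL3/8 and the trimer-to-total mass ratio alongside.

I will drop percentage inhibition, because even trimer concentrations are not validated to predict it in vivo. My report will note that larger oligomers also register, that monomer inactivity is inferred from mutants, and that evidence for monomer predominance is limited. An association would justify follow-up without proving the mechanism.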